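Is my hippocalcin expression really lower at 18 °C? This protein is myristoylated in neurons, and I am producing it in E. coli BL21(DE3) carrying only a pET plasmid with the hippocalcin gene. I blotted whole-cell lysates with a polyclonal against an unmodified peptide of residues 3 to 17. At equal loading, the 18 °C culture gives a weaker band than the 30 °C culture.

Yes, that is the sensible reading. Sera against unmodified N-terminal peptides can sometimes miss myristoylated protein, which would matter in neurons or in bacteria supplied with N-myristoyltransferase. But E. coli has no such enzyme of its own, and your only plasmid does not provide one. Your hippocalcin is unmyristoylated at both temperatures, so the serum should detect it equally well. Quantify the bands within the linear range, normalize to total protein, and repeat with fresh cultures. A consistently weaker band means less hippocalcin.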